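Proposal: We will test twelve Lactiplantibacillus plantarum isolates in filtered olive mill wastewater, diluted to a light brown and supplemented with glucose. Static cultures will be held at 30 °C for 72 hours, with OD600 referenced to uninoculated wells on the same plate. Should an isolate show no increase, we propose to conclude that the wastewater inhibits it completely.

Review: This conclusion assigns an optical reading to one component of a pigmented mixture. Anything else active at that wavelength is counted too, and it need not stay constant. Plant microscopists can place a green-tagged protein at the chloroplast's edge when the green actually comes from the chloroplast.

Here the second contributor is wastewater pigment, and the error could run the other way. An isolate that removed colour while multiplying slowly would look inhibited, and you might discard a useful candidate for treating the effluent.

Clostridium thermocellum can fade poplar hydrolysate until cultures read below their uninoculated blank. Whether your isolates do likewise needs testing. Please add enough wells to harvest each isolate at zero, 24, 48 and 72 hours. Read the mixed culture and then its freshly centrifuged supernatant, using equal volumes and a water blank, and take the difference as cell OD. Fading should appear as supernatants paler than the uninoculated wells. Support any claim of complete inhibition with cell counts.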